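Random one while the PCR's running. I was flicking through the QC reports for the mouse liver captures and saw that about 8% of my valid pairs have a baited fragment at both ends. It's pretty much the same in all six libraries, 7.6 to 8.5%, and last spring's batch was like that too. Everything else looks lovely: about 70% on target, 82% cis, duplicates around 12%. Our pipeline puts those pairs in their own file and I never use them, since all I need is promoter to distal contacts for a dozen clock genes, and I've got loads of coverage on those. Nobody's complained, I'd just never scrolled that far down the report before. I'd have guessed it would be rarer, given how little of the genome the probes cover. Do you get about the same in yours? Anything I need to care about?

That's normal, and there's nothing to fix. Bait-to-bait pairs are a standard feature of promoter capture, and 8% is an unremarkable share. The exact figure depends on the panel and enzyme, so your own history is the best benchmark, and six libraries agreeing with last spring's batch is just what you want.

They're more common than the probe footprint suggests because a molecule with two baited ends has two chances of being captured. Promoters also cluster in gene-rich regions and tend to contact one another, and the baited fragments are usually much larger than the probes themselves.

The pipeline separates them because their double enrichment needs a different background model. They'd only matter to you if a distal element for one of your clock genes sat on another baited fragment, in which case that contact would be in the other file. For your current analysis, carry on as you are.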